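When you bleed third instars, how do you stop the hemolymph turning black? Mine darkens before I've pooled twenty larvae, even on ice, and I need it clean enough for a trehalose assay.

Heat it promptly, since ice only slows phenoloxidase. Heating also stops the trehalase that would otherwise eat into your signal.

1. Rinse and dry the larvae, then bleed batches of about five on Parafilm over ice, avoiding the gut.
2. Immediately pipette 1 µl into 99 µl of cold trehalase buffer.
3. Heat at 70°C for five to ten minutes, then spin for three minutes at top speed.
4. Pool the supernatants, and assay or freeze at -80°C.

If you need to pool it undiluted, put a few crystals of phenylthiourea (toxic) in the tube first. It can interfere with peroxidase-based glucose assays, so use a hexokinase kit in that case. Either way, run each sample with and without added trehalase to subtract free glucose.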